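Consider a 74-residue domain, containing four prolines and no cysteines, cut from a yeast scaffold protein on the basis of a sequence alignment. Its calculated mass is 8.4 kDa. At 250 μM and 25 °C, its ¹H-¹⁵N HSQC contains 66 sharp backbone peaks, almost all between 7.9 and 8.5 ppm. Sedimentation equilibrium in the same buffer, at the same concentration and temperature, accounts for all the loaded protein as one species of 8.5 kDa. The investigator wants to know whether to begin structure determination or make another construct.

Poor amide dispersion usually indicates disorder. That reading fails when a folded domain aggregates, because slow tumbling erases the core signals and leaves only mobile segments in view. Such a sample must be examined again at about 20 μM with up to about 10 mM CHAPS before it is judged. Here, however, the protein sediments as a monomer under the very conditions of the spectrum. There are no large particles to conceal a folded core, and the ordinary interpretation applies.

First, complete the peak inventory. The expected number is the residue count minus the prolines minus one, or 74 − 4 − 1 = 69, excluding side-chain signals. Overlap readily explains three missing peaks in so crowded a region. Nearly the whole chain is visible, and it appears disordered. Structure determination should wait.

Second, confirm the identity of the material by sequencing the plasmid and measuring the intact mass. A mutation or a clipped terminus can abolish folding. Disulfide scrambling needs no attention, since there are no cysteines.

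Third, check whether related domains need a metal ion, another cofactor or a neighboring domain. If a cofactor is plausible, add it to an aliquot and repeat the spectrum at unchanged pH and temperature.

Fourth, examine the boundaries, which are the leading suspect for a fragment chosen by alignment. Compare the ends with a homologous structure or a predicted model, because a poorly conserved terminal strand or helix may still complete the core. Prepare constructs extended at each end and at both ends, retaining whole secondary structure elements and a few residues beyond them.

Finally, record an HSQC of each new construct. Take forward one that gives close to its expected count, with fairly even intensities and many amide signals well outside the central band.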